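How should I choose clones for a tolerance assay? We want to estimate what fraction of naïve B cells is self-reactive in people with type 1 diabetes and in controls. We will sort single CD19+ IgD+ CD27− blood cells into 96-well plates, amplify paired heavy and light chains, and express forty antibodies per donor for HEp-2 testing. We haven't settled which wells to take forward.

Your conclusion concerns a developmental stage, but entry to the plate depends on appearance. When cells from a later stage can look the same, their properties get assigned to the earlier one, possibly more often in one group. Memory cells can gain or lose self-reactivity through mutation, so unequal numbers of them could create or hide an apparent defect in early tolerance.

Your plates may be fine, since experience varies from lab to lab. Fluorescence-sorted naïve cells from healthy adults appear largely unmutated, although the equivalent gate on sequencing-based protein data can include close to a third memory cells, depending on disease.

The recorded IgD and CD27 intensities can't tell you which applies, so choose wells by sequence. Align both chains to germline, count mutations, and pick your forty at random from the essentially unmutated IgM/IgD cells. Isotype alone would let unswitched memory through. Track lightly mutated cells separately without assuming that they are memory, and compare the excluded share between groups. I would consider extra CD20, CD21 and CD24 gates only if many wells prove to hold memory cells. They have only been tried computationally, they drop CD21-low cells that matter for tolerance, and you would still need to check every sequence.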